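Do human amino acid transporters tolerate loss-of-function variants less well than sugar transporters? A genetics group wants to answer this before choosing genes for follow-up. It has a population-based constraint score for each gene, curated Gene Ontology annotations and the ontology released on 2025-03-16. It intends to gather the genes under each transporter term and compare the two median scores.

The procedure follows from how a gene acquires its label. A curator links gene g to term t and records the evidence. Separately, ontology editors link t to broader terms through is_a statements. Software then assigns g to every ancestor of t.

Let A(g) be the gene's accepted direct annotations, and let D(r) contain root r and all its is_a descendants. The usual class is

C = {g : A(g) overlaps D(r)}.

This inference is sound only if the annotation and every link along a path to r are true. Stricter evidence codes shrink A(g) but leave D(r) untouched, so they cannot repair a false link.

In this release, such a link puts glutamate-gated ion channels (GO:0004970) inside D(GO:0015171), the amino acid transporter branch. These channels bind glutamate and pass inorganic ions. Up to 18 human receptor genes could enter together, and several are highly intolerant of loss of function, which could shift the median.

Since the error lies among the terms, the correction belongs there.

1. For each class, list D(r) with definitions and directly annotated genes.
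2. Test every contributing definition against the requirement that the substrate crosses the membrane.
3. Trace each failure towards r, and call the term just below the false link f.
4. Let B be the union of all D(f). The allowed terms are T = D(r) − B.
5. Collect C′ = {g : A(g) overlaps T}. This preserves genes with independent, valid support. A(g) must be direct, because a propagated table may already assign the receptors to r itself.
6. Tabulate C′ by family, domain and other functions. Investigate surprises, and verify that receptors have left while established transporters remain.
7. Compare median constraint using the corrected classes.

If every definition fits, B is empty and nothing changes. One known faulty branch says little about how often links are wrong, so repeat the reading for each root and release.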